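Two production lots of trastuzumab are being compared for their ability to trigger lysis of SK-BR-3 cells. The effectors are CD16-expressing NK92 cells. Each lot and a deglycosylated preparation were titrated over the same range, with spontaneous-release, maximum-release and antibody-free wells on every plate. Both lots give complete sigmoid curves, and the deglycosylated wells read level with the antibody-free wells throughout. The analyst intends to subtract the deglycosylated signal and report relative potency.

**1. Under what conditions would this subtraction distort the answer?**

It causes trouble when the deglycosylated antibody itself drives killing. That can happen with primary human CD56+ cells on antigen-rich targets, because those effectors can be far more sensitive than NK92 cells. The supposed background then rises with dose, and subtracting it removes real antibody activity.

**2. Do those conditions hold on these plates?**

They do not. The effectors are NK92 cells, and the control matches the antibody-free wells across the whole range used. It is a valid negative control here, and subtracting either set of wells gives the same answer within noise.

**3. How should the lots be compared?**

The analyst should proceed as intended. She converts each reading to specific lysis, using 100 × (sample − spontaneous release)/(maximum − spontaneous release), subtracts the control, and fits a four-parameter logistic curve to each lot. After confirming similar slopes and plateaus, she divides the reference lot's EC50 by the test lot's EC50. She reports that ratio, with its confidence interval, as relative potency in the NK92 assay.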